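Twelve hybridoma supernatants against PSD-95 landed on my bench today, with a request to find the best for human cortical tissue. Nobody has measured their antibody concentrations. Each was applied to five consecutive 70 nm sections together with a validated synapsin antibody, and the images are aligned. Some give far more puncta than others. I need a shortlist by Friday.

Ranking by synapse count would partly reward whichever culture secreted the most antibody. The fraction of puncta at synapses should be fairer. With normalized, size-filtered detection, a good antibody keeps roughly the same fraction across a hundredfold dilution, although its detected synapse density falls about two- to eightfold.

I will convert each channel to p = Φ((intensity − mean)/SD), using its own statistics and the standard normal cumulative distribution. Next I will multiply probabilities over 0.2 × 0.2 µm, require two consecutive sections, and combine the channels within 0.6 µm for adjacency. I will try a 0.9 cutoff, inspect a small region, and hold the cutoff constant.

My ranking will use detected synapses divided by candidate puncta, with synapses per µm³ settling ties. Finalists then get titrated by density, since a good fraction can conceal severe undercounting.

The supporting evidence is sparse and comes from validated antibodies in mice, so I will watch both measures during titration. Heavily stained low scorers deserve dilution and retesting, and even the winner could cross-react.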